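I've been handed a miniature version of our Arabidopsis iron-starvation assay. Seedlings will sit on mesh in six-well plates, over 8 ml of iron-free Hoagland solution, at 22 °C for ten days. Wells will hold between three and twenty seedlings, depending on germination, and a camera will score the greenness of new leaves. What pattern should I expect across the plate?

The amount per well is constant, but the number dividing it varies nearly sevenfold. When portions shrink, a response can fade even though the total looks ample. I know this from antibody testing, where mixing more kinds of peptide into a fixed coating amount can make weak positives disappear, probably because each kind ends up too scattered to hold antibody firmly.

Sharing alone doesn't tell me which way leaf colour will move. For that I need the behaviour of older plants in pots, where crowding lessens chlorosis. The likely reason is that manganese and zinc, admitted by transporters induced for iron uptake, add to the damage, and crowded plants accumulate less of them. So I suspect that the fullest wells will be greenest, and that good germination could pass for tolerance. Even three seedlings might yellow poorly in so little liquid, though they are much smaller than potted plants.

Strong chlorosis should call for few seedlings and undiluted manganese and zinc, but I need to check that in plates. I'll pilot one, three, ten and twenty per well, with iron-fed partners, and measure extracted chlorophyll and both metals in pooled leaves. Then I'll thin every well to the number that yellows most clearly.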